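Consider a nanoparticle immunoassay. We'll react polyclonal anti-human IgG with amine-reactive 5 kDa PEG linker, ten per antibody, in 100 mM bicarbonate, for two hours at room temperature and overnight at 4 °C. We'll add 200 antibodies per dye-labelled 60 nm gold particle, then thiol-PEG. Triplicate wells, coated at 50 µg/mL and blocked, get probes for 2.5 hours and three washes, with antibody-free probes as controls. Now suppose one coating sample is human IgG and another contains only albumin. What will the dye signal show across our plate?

We'll see a strong dye signal in all three human IgG wells given antibody-bearing probes, and little above background in the albumin wells. Antibody-free probes will give low signals on both coatings. The dye stays in a well only if its gold particle survives the washes, and the antibody anchors particles to IgG, while blocking and thiol-PEG suppress nonspecific sticking.

We might wonder whether the linker spoils the binding sites, since it reacts with amines wherever they are accessible. However, an IgG has roughly 80 to 90 lysines, most of them away from those sites, and we offer only ten linkers per antibody, some of which hydrolyse before reacting. Some sites will be modified or shielded, but to lose the signal we would have to disable nearly all of them. With up to 200 antibodies per particle, each carrying two sites, even a modest active fraction gives firm, multivalent attachment to a densely coated well over 2.5 hours. We will readily tell the IgG sample from the albumin.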